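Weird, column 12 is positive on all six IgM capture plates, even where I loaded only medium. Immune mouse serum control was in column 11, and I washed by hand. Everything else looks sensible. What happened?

Most likely, immune serum carried over from column 11 into column 12 during hand washing. Immune serum can remain positive at dilutions of 1:100,000 or more, so a tiny splash or a reused tip is enough. The first wash is the risky one, especially if wells overflow or you flick the plate toward column 12. Using the same tips while loading would have the same effect.

Less likely, the medium or reservoir used for that column was contaminated, which fresh aliquots will fix. An edge effect from drying or poor blocking is a distant third if column 1 and the top and bottom rows look normal. Sealing the plates and blocking with at least 200 µL per well deals with that.

To tell them apart, run one plate with serum in a middle column, fresh medium on both sides and in column 12, and the old medium in a distant column. Wash as before. Signal beside the serum means carryover, signal only with the old medium means contamination, and signal staying in column 12 points to position or dispensing. If everything is clean, a loading or washing slip on the day remains the best explanation.

Next time, leave an empty column beside the serum and dilute it to give an OD of about 1 to 1.5. Remove it with separate tips before washing, then wash four or five times without overfilling or touching the wells, blotting on fresh towel each time. Once you have a positive hybridoma supernatant, use that as a gentler control.

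The rest of your screen is probably usable. Don't subtract column 12 as the blank, since that could hide real positives, and use clearly negative wells elsewhere on each plate for the baseline. Retest any supernatants from column 12 and any hits in column 10, because the serum could have travelled both ways, and keep those cultures going until you have the result.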